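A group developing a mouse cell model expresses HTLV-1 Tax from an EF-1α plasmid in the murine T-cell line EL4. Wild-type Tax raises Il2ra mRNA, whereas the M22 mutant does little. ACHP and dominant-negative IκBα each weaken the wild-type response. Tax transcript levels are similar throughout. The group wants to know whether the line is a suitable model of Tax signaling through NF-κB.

Question 1. Do three agreeing tests establish the route?

No. NF-κB activity can stabilize Tax protein in T cells, so the drug, the repressor and the mutation may all deplete the inducer. Neither an NF-κB-independent promoter nor steady transcripts rule this out.

Question 2. Which measurement matters most?

Quantify Tax on a linear-range western blot from the cultures harvested for RNA. Findings are mixed across labs and rest on a few cell lines, so you must check EL4 itself. If Tax is unchanged, the usual interpretation stands.

Question 3. What should you do if Tax is lower?

Compare at matched protein. Transfect uninhibited cells with decreasing wild-type plasmid, holding total DNA fixed, and graph Il2ra induction against measured Tax. At each blocked sample's Tax level, compute (observed fold change − 1)/(expected fold change − 1).

If you hypothetically observed threefold and expected elevenfold, the result would be 0.2, supporting a further role for NF-κB. If you expected threefold, it would be one, and Tax loss could explain everything. An expectation near baseline permits no conclusion.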